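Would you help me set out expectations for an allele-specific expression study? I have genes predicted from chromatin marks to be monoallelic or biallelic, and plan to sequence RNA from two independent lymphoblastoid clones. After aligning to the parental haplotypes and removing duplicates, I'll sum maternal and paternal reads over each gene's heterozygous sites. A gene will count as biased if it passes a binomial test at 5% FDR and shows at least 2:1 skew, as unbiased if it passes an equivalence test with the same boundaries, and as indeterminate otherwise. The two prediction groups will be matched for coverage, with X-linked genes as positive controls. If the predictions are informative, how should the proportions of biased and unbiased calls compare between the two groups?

The handling step I'd look at first is duplicate removal. Besides discarding PCR copies, removal by position discards independent molecules that share coordinates, which can compress allelic ratios in very abundant transcripts. To erase a strong skew, though, coverage must approach saturation of the possible fragment positions. That affects few genes, especially with paired ends, and your coverage matching should spread it similarly across the groups. Just count each fragment once if it spans several heterozygous sites.

Cloning also does more than isolate cells. It fixes each founder's allelic choices, as you intend, but can also fix chromosome losses or gains that look like expression bias. To create your predicted difference, these would have to cover many genes and favour the predicted monoallelic group. That is unlikely for predictions scattered across the genome, and such changes would reveal themselves as runs of neighbouring genes skewed towards one haplotype.

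The 2:1 boundary is a convention, and moving it will change the absolute proportions. To reverse the comparison, however, the groups' skew distributions would have to cross, with much of the evidence sitting near the line. Truly monoallelic genes lie far beyond it, and well-covered biallelic genes mostly lie well inside. You apply the same rule at matched coverage, and poorly measured genes become indeterminate, so I wouldn't expect the cutoff to manufacture agreement. Repeating the tally at 3:1 would show this cheaply.

If the predictions are informative, you should see a clearly higher proportion of biased calls and a lower proportion of unbiased calls among predicted monoallelic genes in both clones. Predicted biallelic genes should be mostly unbiased where a call is possible, while uninformative predictions would give similar proportions in both groups. Expect many predicted monoallelic genes to be unbiased in a given clone, since allelic choice varies between clones, and a few predicted biallelic genes to be biased through cis-acting variants. Report the indeterminate fractions too, and keep the X-linked controls separate; in female clones they should be strongly biased apart from escape genes.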